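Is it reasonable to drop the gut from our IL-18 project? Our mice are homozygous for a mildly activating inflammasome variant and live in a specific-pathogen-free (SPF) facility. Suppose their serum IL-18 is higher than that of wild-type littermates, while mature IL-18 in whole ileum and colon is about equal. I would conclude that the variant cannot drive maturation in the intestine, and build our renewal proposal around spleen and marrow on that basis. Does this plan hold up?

Ruling out an organ by comparing littermate homogenates is common, but matching does not remove the intestinal IL-18 that microbes induce. Homozygous NLRC4 V341A mice can give just your pattern and still show excess mature intestinal IL-18 germ-free, where wild types have hardly any. Colonization might conceal the extra cytokine, or it might truly equalize the genotypes. With your variant, treat this as a possibility to test.

Start by blotting colonic epithelium and whole tissue for both IL-18 forms. Extra epithelial precursor would add to the case, though a serum-only difference already makes your line a candidate.

Since your proposal rests on intestinal maturation, budget several months for germ-free rederivation by heterozygous embryo transfer and intercrossing in isolators. Compare matched homozygous and wild-type littermates both germ-free and SPF, using mature IL-18 per milligram of tissue and individual-mouse blots for cleavage. A germ-free excess would show what the variant can do without microbes. It would not prove an excess in colonized gut or identify the source of serum IL-18.

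Keep the intestine in the proposal until that comparison is done.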